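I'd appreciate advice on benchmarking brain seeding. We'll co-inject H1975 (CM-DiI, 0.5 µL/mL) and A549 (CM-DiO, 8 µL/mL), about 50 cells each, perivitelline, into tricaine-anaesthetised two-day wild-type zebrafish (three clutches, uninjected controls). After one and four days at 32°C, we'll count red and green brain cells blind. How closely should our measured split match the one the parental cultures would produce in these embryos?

Each line carries its own dye, so I first wonder whether labelling could change its ability to reach the brain. The sixteenfold difference in dye volume looks large, but these are different compounds, and DiO commonly needs heavier loading to give a usable signal. Assuming ordinary labelling stocks, both doses are in the low micromolar range or below, where carbocyanines generally leave viability and motility intact. Even the larger dose brings only 0.8% solvent, briefly, before washing. To turn a true even split into two to one, a dye would have to halve one line's seeding. I think that is unlikely in washed cells with similar viability.

I next ask whether the colours will be counted equally well. Green faces more autofluorescence, and both labels dilute with division. However, the uninjected fish show what background looks like, and four days at 32°C should allow only a few divisions at most, so initially bright cells should remain visible. Dye-bearing debris becomes more relevant by day four, so I would count only intact, cell-sized objects.

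I therefore expect your measured split to approximate the one unlabelled parental cells would give when co-injected into these embryos, with the same line leading if the difference is substantial. Agreement should be best at day one and somewhat looser at day four, and it applies to pooled counts, since each brain will hold few cells. I would normalise to the red to green ratio actually injected. A dye swap becomes worthwhile if you want to interpret a narrow difference.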